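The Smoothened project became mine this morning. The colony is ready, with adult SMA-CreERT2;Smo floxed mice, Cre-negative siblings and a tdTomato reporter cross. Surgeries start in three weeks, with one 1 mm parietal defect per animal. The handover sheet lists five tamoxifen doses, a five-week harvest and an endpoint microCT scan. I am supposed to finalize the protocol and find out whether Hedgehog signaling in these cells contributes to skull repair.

Above all, I must split new bone into outer surface, leading edge and dural surface, and test the knockout where the Cre is active. This line mostly misses the dura, yet roughly six tenths of the new bone should come from there. A severe defect in the remainder could amount to a few percent on a scan that also counts old skull.

So the tdTomato mice get surgery and all five doses first, and their labeling fixes my primary sites. At harvest I will leave both faces of the bone undisturbed, decalcify, and take mid-defect sagittal sections for hematoxylin and eosin. My window will cover 0.5 mm of flank unless trial sections call for more. Density separates old from new poorly, so I will draw boundaries from cement lines, stain and collagen direction.

Each mouse yields three mean areas, each compared across genotypes. The scan is secondary. A steady dural value would tell me nothing about whether those cells need Smo. Since the expected proportions are only loosely established, I will recalculate them from our siblings.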